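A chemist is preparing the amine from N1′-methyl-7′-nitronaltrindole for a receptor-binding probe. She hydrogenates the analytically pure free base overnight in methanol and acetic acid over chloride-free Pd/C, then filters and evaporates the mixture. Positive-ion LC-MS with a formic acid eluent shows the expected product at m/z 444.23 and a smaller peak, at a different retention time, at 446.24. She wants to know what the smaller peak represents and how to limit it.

The assignment follows from the atoms that the mixture can add or remove.

1. Begin with the intended reaction. Reducing a nitro group to an amine removes two oxygens and adds two hydrogens. The change is −31.99 + 2.02, or −29.97 Da, so the precursor ion at 474.20 becomes 444.23. This matches the main product.

2. Allow for stopping early. The reduction passes through a hydroxylamine, which has one more oxygen than the amine. It would appear at 444.23 + 15.99, or 460.22. Neither it nor the precursor matches the smaller peak.

3. Ask what the medium can contribute. When such a phenolic morphinan is hydrogenated in HCl buffer, chlorine can replace a hydrogen and add 33.96 Da. That requires a chlorine source. Her free base, methanol, acetic acid and catalyst provide none, so chlorination drops out and the usual reduction products remain.

4. Allow for going too far. Taking up one more molecule of hydrogen adds 2.016 Da, which predicts an ion near 446.24. This matches her peak.

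5. Exclude natural isotopes. Product molecules containing two carbon-13 atoms also weigh about two units more, but they elute with the product. Her peak has its own retention time and therefore belongs to another compound.

The ordinary reading, over-reduction, is thus the right one. Opening of the ether bridge is a plausible explanation, although mass alone cannot locate the added hydrogens. She can isolate the compound for NMR if the site matters.

Because further reduction can continue while the amine remains with hydrogen and catalyst, the remedy is to shorten that exposure. She should keep the same reagents, sample the next run at intervals, and stop when 474.20 and 460.22 have disappeared. The present batch can be purified in the usual way before coupling.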